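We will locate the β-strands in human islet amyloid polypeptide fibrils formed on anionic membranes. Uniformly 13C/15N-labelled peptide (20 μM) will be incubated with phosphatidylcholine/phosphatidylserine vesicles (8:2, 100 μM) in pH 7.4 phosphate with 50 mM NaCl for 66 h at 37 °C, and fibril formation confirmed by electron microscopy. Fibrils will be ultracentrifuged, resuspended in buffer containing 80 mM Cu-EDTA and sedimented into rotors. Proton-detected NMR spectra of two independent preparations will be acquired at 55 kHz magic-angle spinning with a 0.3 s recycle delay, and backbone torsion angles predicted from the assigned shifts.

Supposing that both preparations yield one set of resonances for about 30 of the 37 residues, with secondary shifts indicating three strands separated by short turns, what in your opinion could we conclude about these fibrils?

The main thing to establish is whether the peptide in your rotor retains the structure it adopted with the vesicles. Being cationic, it binds the phosphatidylserine-containing surface, nucleates and typically forms fibrils within hours. By 66 h, most molecules should be locked into hydrogen-bonded stacks, which pelleting will concentrate without refolding.

The peptide next meets 80 mM Cu-EDTA, and you might wonder about copper binding at His18 or the jump in ionic strength. Free copper can redirect this peptide's aggregation, but here it arrives after assembly, and EDTA binds it many orders of magnitude more tightly than the peptide does. Provided there is no excess copper, the likely effects are the intended faster relaxation and some broadening at exposed sites. The salt may loosen membrane contacts, but moving the strands would require reorganising a very stable core, which is unlikely.

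It then spends days spinning at 55 kHz, with friction adding roughly a few tens of degrees unless compensated. With normal cooling, low-power decoupling and a sealed rotor, it remains hydrated and well within what mature amyloid tolerates. Substantial damage would also tend to produce drifting, broadened or doubled peaks.

Finally, the spectra select for ordered molecules and segments. A minor or disordered population could go unseen, but a second abundant, ordered fold should give additional resonances. The seven or so missing residues could be mobile, heterogeneous or paramagnetically broadened, so their absence does not assign them a structure.

I would conclude that fibrils grown with these vesicles reproducibly contain one dominant ordered conformation, covering about 30 residues and comprising three β-strands joined by short turns, with boundaries good to roughly a residue. That answers your question about strand location. The shifts alone do not establish how the strands or protofilaments pack, whether lipid remains bound, or whether the membrane caused this fold. Those would need distance restraints, lipid contact measurements and a lipid-free comparison, respectively.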